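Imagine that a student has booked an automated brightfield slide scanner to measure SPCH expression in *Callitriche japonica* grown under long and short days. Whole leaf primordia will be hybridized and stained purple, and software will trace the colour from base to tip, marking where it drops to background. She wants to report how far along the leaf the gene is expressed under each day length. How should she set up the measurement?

A quick scan could report too short a domain, however precisely the software locates the end of the purple.

**1. Why might the trace stop early?**

Colour staining shows SPCH only at the very base of these primordia, although amplified fluorescence also shows apical cells overlapping MUTE. Sensitivity, developmental stage and protocol differences are all possible reasons. Automating the measurement still measures the stain.

**2. What should precede the scanning?**

For each day length, she should hybridize similarly sized primordia together with one DIG probe, following the fluorescence protocol. She then separates them for standard colour, extended colour and fluorescence, with three corresponding sense controls. Fluorescence uses mouse anti-DIG, goat anti-mouse, Alexa Fluor 488 tyramide, two days in ClearSee containing 1% Calcofluor White, and a confocal microscope. Only clustered granular dots absent from controls count.

**3. Which images should supply her measurements?**

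She can scan standard stains if all the limits agree, or extended stains if they recover the extra fluorescent cells with a clean control. When fluorescence alone finds those cells, she should measure from the confocal images.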